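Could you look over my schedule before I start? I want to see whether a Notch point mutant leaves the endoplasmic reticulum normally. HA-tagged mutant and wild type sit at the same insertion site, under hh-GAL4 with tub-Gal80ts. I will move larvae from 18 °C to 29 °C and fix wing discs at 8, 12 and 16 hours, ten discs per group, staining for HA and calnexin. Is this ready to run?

I would change the times first. You want to catch the beginning of a process, but your first sample is placed where expression is expected to be getting strong. The wait for a strong signal across a tissue can be much longer than the wait for a detectable one in some of its cells, probably because cells come out of repression at different times.

By eight hours, your earliest cells will have been making Notch for at least six. Their first molecules will have moved on, while fresh ones keep entering the endoplasmic reticulum (ER). Both genotypes could then overlap with calnexin, and you would have missed the departure you set out to watch.

With this driver, two hours at 29 °C already gives detectable HA-Notch in single, well-separated posterior cells, and it is still in perinuclear ER puncta. Make that your pulse. Fix one group straight away, and put the others back at 18 °C. Expect wild-type protein to reach the Golgi after one hour of chase, the whole apical membrane after two, and endosomes and the nucleus after four.

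Search at high magnification with stacks through the entire cell height, since apical sections can miss the starting puncta. Confirm the first two stations with calnexin and Golgin84. Run the mutant alongside and look for a gross failure to advance, because this assay cannot exclude a modest slowing.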